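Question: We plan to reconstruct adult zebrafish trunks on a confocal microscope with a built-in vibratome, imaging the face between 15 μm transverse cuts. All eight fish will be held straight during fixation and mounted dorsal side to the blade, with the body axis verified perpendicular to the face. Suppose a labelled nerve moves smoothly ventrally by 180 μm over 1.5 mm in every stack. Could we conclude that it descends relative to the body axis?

Best answer: Crooked mounting is the obvious objection, but you will have checked the axis before starting.

What remains unchecked is whether your coordinates stay attached to the specimen as it is cut away. When one operation is repeated in one direction, tiny displacements can add together instead of cancelling. The result is a smooth shear, and it can recur in every specimen handled alike.

In serial two-photon tomography, planes that closely match their neighbours can end up a few hundred microns out across the stack, probably because the blade keeps nudging the block. Your instrument may or may not do this, but it also cuts repeatedly from one side. A mere 1.8 μm per cut would supply your entire descent of about 7°, and dorsal to ventral is your cutting direction. Eight matching fish would therefore leave the question open. Registering on the tissue wouldn't settle it, since real obliquity also moves features between planes.

You need objects whose shape is known beforehand. Mix fluorescent agarose beads about 90 μm wide into the embedding medium, aiming for a few hundred in each plane. All cross-sections of a sphere share a lateral centre. Fit those centres, pair them between consecutive planes, and find every plane's offset in one weighted least-squares fit, with one plane fixed. Reserve some beads to check that no lean survives correction. Then subtract the accumulated ventral offset from your 180 μm, and claim a descent only if the remainder clearly exceeds its uncertainty.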